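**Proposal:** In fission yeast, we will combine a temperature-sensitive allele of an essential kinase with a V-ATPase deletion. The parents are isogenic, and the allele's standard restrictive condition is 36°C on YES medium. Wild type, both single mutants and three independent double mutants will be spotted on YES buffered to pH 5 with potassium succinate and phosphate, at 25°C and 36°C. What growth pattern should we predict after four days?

**Review:** Segregating background modifiers are the usual objection to such a cross, but isogenic parents answer it. My concern is that the restrictive temperature has been borrowed from a different recipe. Conditional growth depends on medium as well as heat, so the kinase mutant might grow on your buffered plates, and a sound strain could be discarded as a revertant.

In budding yeast, pH 5 YEPD allows both glc7-12 and rsp5-1 to grow at 37°C, and the expected defect appears when either is combined with a V-ATPase deletion. The mechanism is unknown, so for your species this pattern is only a possibility.

Before committing to a prediction, spot wild type and the kinase mutant on buffered and unbuffered YES at both temperatures. Mutant growth at 36°C only with buffer would establish suppression. In that event, keep the buffered plates, and ask whether the double mutant's relative fitness falls below the product of the two singles' on the same plate.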